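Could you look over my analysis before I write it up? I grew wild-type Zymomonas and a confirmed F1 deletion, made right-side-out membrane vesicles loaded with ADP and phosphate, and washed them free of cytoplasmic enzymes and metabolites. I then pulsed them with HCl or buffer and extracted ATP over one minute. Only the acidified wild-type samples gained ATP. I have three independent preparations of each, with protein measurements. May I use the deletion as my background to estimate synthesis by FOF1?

Yes, use it as planned. That subtraction becomes doubtful with intact starved bacteria, where an F1 deletion may stay flat because its substrate-level ATP production has failed too. For those experiments I would ask for an FO deletion, which can still respond to acid, and a parallel glucose pulse for every strain before accepting a blank.

Your samples, however, are vesicles washed free of cytoplasm. Neither preparation has glycolysis, so a difference in glycolytic capacity cannot explain the gap between them. Glucose would test nothing useful, and you need no further strain for this purpose.

First, express every reading as ATP per milligram of membrane protein. Next, take away the time-zero value, and then the corresponding change in the buffer-treated sample. Subtract the corrected deletion trace from the corrected wild-type trace at matching times. Do this for each independent pair of preparations, and show the mean and spread.

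You can report the result as synthase-dependent ATP formation driven by an imposed pH gradient. Keep the claim to that, since the assay does not show whether growing cells use oxidative phosphorylation.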